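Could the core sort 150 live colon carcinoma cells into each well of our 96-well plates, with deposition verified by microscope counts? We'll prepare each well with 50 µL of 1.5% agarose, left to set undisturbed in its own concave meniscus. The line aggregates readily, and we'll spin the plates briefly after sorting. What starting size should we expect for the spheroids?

People usually worry about droplets missing the well, but the deposition counts cover that.

Your estimate also relies on cells crossing a gel surface to meet, and a damaged surface can snag them even when it is non-adhesive. In molded agarose microwells, this can leave perhaps 10–50% on the walls, mostly for days, whether or not the mold is polished. The seeded number then overstates the spheroid.

That damage, however, comes from pulling a solid out of the set gel. Your agarose sets against air, and nothing is withdrawn from it, so there are no demolding scars to lodge in. Expect starting aggregates close to the delivered 150 cells. Prepare the plates as you describe, and we'll run our standard sort.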